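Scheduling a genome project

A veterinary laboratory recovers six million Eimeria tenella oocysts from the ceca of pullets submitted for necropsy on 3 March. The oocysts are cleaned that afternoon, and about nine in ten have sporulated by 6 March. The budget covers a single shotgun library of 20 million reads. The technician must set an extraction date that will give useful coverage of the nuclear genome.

Extract around 7 April. Until then, agitate the oocysts in 2% potassium dichromate at about 21°C, without freezing. Extraction in early March could yield almost no parasite reads, probably because host and bacterial DNA outlasts cleaning and takes weeks to decay. Five weeks of storage can raise nuclear depth by tens of times, mostly well after sporulation, at no meaningful cost in organellar reads. This interval rests on limited evidence, so test weekly aliquots by qPCR and extract the remainder once parasite nuclear copies per nanogram stop rising.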